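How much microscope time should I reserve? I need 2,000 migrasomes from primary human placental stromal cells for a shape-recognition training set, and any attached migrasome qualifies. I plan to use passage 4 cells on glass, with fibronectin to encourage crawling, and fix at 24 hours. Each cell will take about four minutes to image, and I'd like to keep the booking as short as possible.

Your budget depends on yield per cell, and you've set that yield by promoting just one means of production. Whenever a second means exists, a schedule based on the first can be accurate yet far from the cheapest.

Here you're promoting locomotion, while your training set would equally accept migrasomes made as a resting cell's margin recedes. You may be about to pay for hours of poorly stocked fields. With human marrow stromal cells on fibronectin, only about a third carry migrasomes at all.

Marrow cells do form them without moving away, and poly-L-lysine raises their 24-hour count above that on fibronectin, collagen IV or laminins, probably by fastening the fibres down better. Whether placental cells follow suit needs a pilot.

Before the main booking, compare poly-L-lysine and fibronectin at 5 µg/cm² in three independent experiments, scoring all around more than 50 cells per replicate. Choose the coating with the consistently higher mean count per cell. Then subtract the migrasomes already imaged from 2,000, divide any remainder by that coating's mean count, including empty cells, and multiply by four minutes. The pilot images can go into your training set.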